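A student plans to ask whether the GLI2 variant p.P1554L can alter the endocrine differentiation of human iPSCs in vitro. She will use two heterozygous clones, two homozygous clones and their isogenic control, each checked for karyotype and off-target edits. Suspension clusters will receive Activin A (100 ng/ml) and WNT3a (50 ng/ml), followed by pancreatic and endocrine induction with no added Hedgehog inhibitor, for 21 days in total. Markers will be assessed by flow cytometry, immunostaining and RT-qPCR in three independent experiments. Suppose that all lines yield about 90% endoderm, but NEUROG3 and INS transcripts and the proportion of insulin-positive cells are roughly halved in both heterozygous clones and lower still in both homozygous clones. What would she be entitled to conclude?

My first thought is about the missing Hedgehog inhibitor. GLI2 acts in that pathway, and Hedgehog activity influences pancreatic specification, so an inhibitor might narrow or even erase the difference between genotypes. But she is asking whether the variant can alter differentiation in vitro, and all her lines receive the same protocol. Even complete rescue under another protocol would only show that the effect depends on conditions. Leaving the pathway unblocked is a reasonable way to let a GLI2 effect appear.

Could the cells simply have started badly? Activin A at 100 ng/ml is roughly 4 nM, probably near saturation, so it could mask a subtle early weakness. Still, to halve the final yield through endoderm numbers alone, I would need about 45% endoderm against 90%, and every line reaches 90%.

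I also wonder about clonal variation, which can reach twofold in a 21-day differentiation. With one mutant clone that would worry me. Here, four checked clones fall in order of allele dose, from 100% of control to about 50% to lower still, and transcripts agree with cell counts. Unrelated clonal quirks are unlikely to produce that pattern.

I think she is entitled to conclude that p.P1554L impairs endocrine differentiation and the production of insulin-positive cells in this iPSC background under this protocol. One allele is sufficient, two have a stronger effect, and the deficit emerges after endoderm formation, at or before NEUROG3 induction. The result does not yet establish the molecular mechanism or show that the variant causes diabetes in carriers.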